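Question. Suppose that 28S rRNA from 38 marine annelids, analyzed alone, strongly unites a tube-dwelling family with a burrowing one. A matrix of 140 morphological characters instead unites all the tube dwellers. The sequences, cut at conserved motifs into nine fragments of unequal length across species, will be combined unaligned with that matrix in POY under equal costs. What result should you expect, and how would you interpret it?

Model answer. The two datasets are not equally rigid. One arrives with its comparisons already decided, while the other has its comparisons decided during the search. In such a contest the flexible evidence can give way cheaply, so the final fit understates the original disagreement.

Here POY can reposition nucleotides to reduce the cost of uniting the tube dwellers, but cannot rescore their anatomy. I would expect a lean toward morphology, perhaps with loss of the molecular clade. That loss is only a suspicion, since the evidence comes from arthropods and is thin. If it occurred, it would be wrong to conclude that 28S had little objection. Changed implied alignments after adding morphology would strengthen the suspicion.

For a more interpretable result, fix the positions whose homology secondary structure establishes. Load them as prealigned, with gaps as a fifth state, and confine direct optimization to separate ambiguous fragments, keeping non-homologous helices apart. Repeat the search with equal costs and morphology at weight one, and analyze the fixed sites alone. If both recover the molecular clade, its disappearance probably reflected alignment freedom. Report the conflict and use the constrained analysis, even if its tree is longer.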